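Scoring a mould's ability to make sclerotia, its hard resting bodies, sounds simple. But on everyday agar, normal Aspergillus niger produces almost none, just like a defective mutant. Spread it sparsely on malt agar containing a detergent and they appear in abundance. Nobody knows why. The general point is that two strains can be indistinguishable until conditions call on the ability that one lacks.

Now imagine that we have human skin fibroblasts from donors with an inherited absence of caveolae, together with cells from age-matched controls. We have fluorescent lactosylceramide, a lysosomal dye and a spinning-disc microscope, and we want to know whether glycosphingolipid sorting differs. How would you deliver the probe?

Your choice sets the demand on the cells. A quick pulse would be our everyday agar, and we might pronounce the donors' sorting normal without ever having taxed it. The mould can't tell us which challenge to use, though. That comes from mouse fibroblasts lacking caveolae, which look normal after 15 minutes, probably because faster routes dominate, but can divert lipid into lysosomes after hours of surplus.

Some laboratories see this and others don't, so we must check it in human cells. Begin with 5 µM probe on albumin, present for 3 hours at 37 °C. Chase for 1 hour, then measure the lysosomal fraction. Try other doses and, separately, other times. And label sister dishes for just 15 minutes, where the two groups ought to look the same.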